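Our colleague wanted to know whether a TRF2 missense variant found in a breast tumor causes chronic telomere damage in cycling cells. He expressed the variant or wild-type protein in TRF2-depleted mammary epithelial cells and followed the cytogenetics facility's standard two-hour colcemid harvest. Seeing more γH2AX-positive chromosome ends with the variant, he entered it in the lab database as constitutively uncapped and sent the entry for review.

The entry is premature. This harvest measures pre-existing damage only when telomeres resist mitotic arrest for the usual four hours or so. Limited fibroblast evidence suggests that one altered TRF2 residue can make them give way sooner.

He should count damaged telomeres in drug-free interphase cells from both lines, checking that depletion alone raises the count and wild-type protein restores it. Higher nuclear counts with the variant would support damage during normal cycling. Normal counts, given his elevated spreads, would instead indicate unusually rapid deprotection within mitosis. Meanwhile, the entry should read "timing undetermined."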